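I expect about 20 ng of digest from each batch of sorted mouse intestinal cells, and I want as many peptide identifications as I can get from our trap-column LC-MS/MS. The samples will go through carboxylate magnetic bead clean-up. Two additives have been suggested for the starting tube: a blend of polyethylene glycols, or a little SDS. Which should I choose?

I should add the polyethylene glycol (PEG) blend, at 0.01–0.1%, before the beads go in. With nanogram Arabidopsis digests on a trap column, that turns a clean-up loss into a gain over unprocessed digest, worth about a tenth more identifications at 10 ng with the higher dose.

SDS sounds sensible for keeping peptides dissolved, but it doesn't deliver that gain. At the same input, 0.1% leaves a slight deficit, and 1% on a 15-minute gradient broadens peaks and sacrifices roughly three quarters of identifications.

Mouse digest may respond differently, so I'll check on a spare pool first. My stock will be 2% in water, with equal parts PEG 200, 400, 600, 3000, 4000 and 8000. I'll clean 20 ng aliquots in 15 µL at 0, 0.01 and 0.1% PEG, and inject unprocessed digest beside them, with the vial additive unchanged throughout.

If identifications and signal rise and the peaks stay narrow, the sorted cells get the lowest PEG dose that achieves the full improvement.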